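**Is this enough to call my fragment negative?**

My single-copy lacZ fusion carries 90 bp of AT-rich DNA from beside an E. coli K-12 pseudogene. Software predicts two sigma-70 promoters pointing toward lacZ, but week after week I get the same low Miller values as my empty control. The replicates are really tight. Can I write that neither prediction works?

**Best answer:** Not yet, because your result is unresolved. Inserting DNA can lower the reporter's background, so a functioning weak promoter may land right on the empty control's value. Tight replicates cannot expose that.

Remake the same 90 bp fusion with the −7 T changed to A in each −10 element, separately and together. Assay everything side by side and use the double mutant as your zero. If the original reproducibly beats it, your fragment is active, whatever the empty control reads. If not, report no activity detected from those elements under your conditions.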